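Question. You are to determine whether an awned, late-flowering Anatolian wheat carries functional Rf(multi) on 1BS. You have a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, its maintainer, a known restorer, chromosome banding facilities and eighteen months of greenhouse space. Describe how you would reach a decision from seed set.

Model answer. The task requires inferring one locus from a whole plant's performance. Success shows that the necessary parts work, whereas failure does not identify which part is responsible. A barren testcross could thus get this wheat labelled a nonrestorer despite a sound 1BS.

In this cytoplasm, for unknown reasons, F1 near-sterility can disappear in the first backcross although the restorer remains at one copy. Evidence is limited, but sufficient to make a negative F1 provisional.

I would cross the wheat onto the tester and bag the F1 heads. If they set little, I would pollinate other heads with the maintainer and identify the 1B + 1RS.1BL progeny, about half, by banding. I would score these, bagged, beside the tester, wheat-cytoplasm controls and the known restorer in single dose. Matching the last, at about 2 seeds per spikelet, indicates a functional allele. I would declare it nonrestoring only if sterility survived further backcrosses and a second tester.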